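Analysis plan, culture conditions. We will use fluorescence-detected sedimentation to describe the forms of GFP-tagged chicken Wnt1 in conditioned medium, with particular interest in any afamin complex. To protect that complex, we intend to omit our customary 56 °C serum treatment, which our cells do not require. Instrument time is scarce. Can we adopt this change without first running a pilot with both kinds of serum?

Yes. Heated serum supplies less functional afamin, and omitting the treatment avoids that loss whether or not this Wnt proves sensitive to it, which is unknown. A pilot would be needed only to justify continued heating or to claim a heating effect.

All cultures, including nonexpressing controls, will receive one unheated lot. We will fit c(s) distributions and express each Wnt peak as a fraction of total Wnt signal. Large assemblies can persist in unheated serum and can signal, so we will report them alongside any complex without labeling them inactive.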